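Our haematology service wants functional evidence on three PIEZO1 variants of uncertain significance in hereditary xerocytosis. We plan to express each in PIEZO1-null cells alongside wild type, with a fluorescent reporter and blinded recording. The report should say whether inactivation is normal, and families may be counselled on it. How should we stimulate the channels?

A verdict of "normal" will rest on a signal shutting off, so consider what else could shut it off. A soft object held indented gradually unloads, withdrawing the stimulus although nothing has moved.

Under a stationary probe, this probably lets PIEZO1 deactivate. A variant with a large inactivation defect can then give wild-type decay, and a family could be falsely reassured. Laboratories' experiences differ, so verify any poking result before relying on it.

Use cell-attached pressure clamp for all three, at −60 mV in a high-potassium bath. Deliver 500 ms steps to about −80 mmHg, and divide peak by end-of-step current at three near-saturating pressures. Also measure the response to −60 mmHg after full recovery, and again immediately following 500 ms at −20 mmHg, which should roughly halve the wild-type peak. Write "normal inactivation under stretch" only when both ratios match your controls.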